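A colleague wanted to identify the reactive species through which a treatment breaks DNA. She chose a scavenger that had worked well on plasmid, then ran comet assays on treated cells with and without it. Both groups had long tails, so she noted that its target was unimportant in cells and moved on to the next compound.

Her result is uninterpretable until she tests the scavenger on unexposed cells, because it may cause tails itself. Carboxy-PTIO protects plasmid yet can give lymphocytes about 60% comet damage, with or without plasma. It seems harmless in some other systems, so she must check her own cells. She should compare scavenger, solvent and buffer without exposure, matching concentration, embedding, time and temperature, alongside a positive control. If the scavenger raises the baseline, she should reduce the dose and reconfirm plasmid protection, or replace it. Meanwhile, the species' role remains undetermined.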